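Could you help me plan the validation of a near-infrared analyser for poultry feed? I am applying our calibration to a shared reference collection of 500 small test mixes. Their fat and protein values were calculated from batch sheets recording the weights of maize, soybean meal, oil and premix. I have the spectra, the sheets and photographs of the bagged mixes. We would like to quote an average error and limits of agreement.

The standard plan treats the collection's values as true, yet each is only as good as its batch sheet. A few grossly overstated oil weights could dominate your fat limits and make the analyser seem to read low, because standard deviation depends on squared errors. I would work in this order.

1. Before viewing predictions, summarise batch mass and each nutrient by quartiles, SD and range in every split. Flag physically implausible mixes.
2. Check each ingredient against normal inclusion rates and each sheet's sum against its stated batch mass, even where that mass looks reasonable.
3. Examine the photographs of flagged bags. Change weights only with evidence independent of the analyser, then recalculate the whole composition. Retain deliberately rich mixes, omit unfixable ones from the corrected set, and record each action.
4. Take d as analyser minus reference. Calculate mean(|d|) and mean(d) ± 1.96 × SD(d) using first the supplied values, then the corrected ones.
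5. Quote both results and how many mixes were altered or omitted.

The gap between them depends on which mistakes are present, if any. Never discard a mix merely because the analyser disagrees with it.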